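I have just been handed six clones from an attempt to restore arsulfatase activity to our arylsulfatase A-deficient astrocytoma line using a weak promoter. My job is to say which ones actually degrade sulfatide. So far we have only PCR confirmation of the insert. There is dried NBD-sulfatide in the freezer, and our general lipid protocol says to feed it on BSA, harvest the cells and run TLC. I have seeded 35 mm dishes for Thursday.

A weak promoter may mean very little product, so I need plenty of substrate inside. Sulfatide is negatively charged, which lets me treat this like a transfection. FuGENE HD should get around three or four times more in than BSA would. I won't substitute Lipofectamine 2000, because the choice of reagent affects uptake and survival.

My mix per dish will be 5 nmol of lipid dissolved in 1.5 µL methanol, plus 1.5 µL FuGENE HD. It goes on for 6 hours at 37 °C, and then I wash and give 18 hours in fresh, phenol red-free medium.

Where will the products be by then? They will mostly be outside the cells, so our usual harvest could make a working clone look negative. I'll save that medium, concentrate it on C18, and look for NBD-galactosylceramide and NBD-fatty acid by TLC, with parental and fully corrected cells alongside.

The gain isn't widely established, and neither are the best serum level, ratio or complexing time. I'll pilot those beside BSA, checking viability and label per milligram of protein. I also want to see fluorescent perinuclear vesicles, since extracts include lipid stuck to the surface.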